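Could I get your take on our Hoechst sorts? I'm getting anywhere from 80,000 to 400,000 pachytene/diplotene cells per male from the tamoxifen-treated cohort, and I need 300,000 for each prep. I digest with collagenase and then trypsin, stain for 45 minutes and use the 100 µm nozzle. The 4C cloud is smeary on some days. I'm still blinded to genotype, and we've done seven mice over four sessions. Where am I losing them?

My first suspect is the digestion, with variable staining next. A smeary 4C cloud points to trouble before the sorter, and the 100 µm nozzle is fine. However, some of the spread could be real. If spermatocytes need your gene, deficient cells can die within days of the last injection, leaving fewer cells, mostly ones that escaped deletion.

Your existing files are the quickest test. Compare testis weight, total live cells if recorded, and the 4C fraction, grouped by session and days since the last injection. If mice from the same day are poor together, suspect the prep. Few cells with a normal profile suggests digestion losses, while plenty of cells with broad peaks suggests staining. Small testes with a crisp profile but few late 4C cells suggests biology. Stay blinded, and include an untreated wild type next time, remembering that tamoxifen itself can disturb spermatogenesis.

Pachytene cells are large and fragile, so I'd use collagenase at about 1 mg/ml and 33°C just until the tubules separate, let them settle by gravity, then limit trypsin to 10 to 15 minutes. Include DNase in both steps, quench with serum, use wide-bore tips and filter at 70 µm. Check under the microscope first, because leftover tubule fragments take your cells with them onto the filter.

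Count before staining and fix the dye to cell ratio. About 6 µg Hoechst 33342 per million cells is a reasonable start, at constant volume and temperature for your 45 minutes. Add PI, stagger the mice so each waits equally long, and run at low sample pressure. If the cloud drifts when plotted against time, look at dye equilibration or a partial clog.

If the profile is good but recovery is poor, check the abort rate and compare a hemocytometer count with the sorter's. Collect into serum-coated tubes containing medium, and confirm purity with SYCP3 and γH2AX spreads.

Should some males still fall short, have a colleague stain each sort for your protein. If the low yields are mutants with mostly positive cells, try collecting earlier. The window varies by gene and driver, so check sections 0, 2, 4 and 6 days after dosing, and pick the earliest day when most pachytene cells are negative and counts per tubule remain near control. If you still need to pool, have your colleague pair depleted males, and controls separately, under code, and count each pool as one replicate.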